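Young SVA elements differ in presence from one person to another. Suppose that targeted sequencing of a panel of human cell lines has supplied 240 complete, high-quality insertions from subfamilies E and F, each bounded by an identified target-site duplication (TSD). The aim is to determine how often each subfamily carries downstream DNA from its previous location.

The count depends chiefly on which segments are allowed into the analysis. A 30 bp threshold excludes genuine transductions of as little as 9 bp, while a uniqueness rule excludes those with relatives in the reference. Use the following procedure instead.

1. Extract all non-SVA sequence between the consensus alignment and the downstream TSD. Discount poly(A) and single substitutions within it. Leave repeats unmasked, and require neither an internal tail nor a second polyadenylation signal.

2. Compare insertions bearing short segments with parents that share their diagnostic variants. The segment must match the flank adjoining the parent's tail, beginning at the parental TSD, which is often all it contains. Otherwise, record it as unresolved.

3. Map longer segments and examine every strong hit. Set aside probable derived copies, recognizable by a following poly(A) tract or by enclosure with an SVA in one TSD pair. The ancestral locus lacks both and usually occurs in chimpanzee.

4. Use unrelated SVA flanks to establish the shortest trustworthy match, then tabulate each subfamily's rate before and after adding short events.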